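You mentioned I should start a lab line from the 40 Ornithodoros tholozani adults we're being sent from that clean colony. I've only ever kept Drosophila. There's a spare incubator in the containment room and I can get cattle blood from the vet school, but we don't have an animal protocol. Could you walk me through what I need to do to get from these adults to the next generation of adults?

You can do this without animals, but immerse the larvae in blood, as they seem too small to feed through membranes. Allow 8 to 18 months, and ask the supplier for their method because tholozani can be reluctant feeders. First get biosafety approval for this relapsing fever vector, and check that the vet school's approval covers your blood.

Set the incubator to 25°C, dark, and keep the ticks in fine-mesh-capped vials with folded filter paper, boxed above saturated sodium chloride (75% humidity). Handle them in a white tray edged with double-sided tape, counting them in and out, as they bite people.

After two weeks' settling, offer heparinized blood (under a week old, Borrelia-negative by PCR) at 37°C through thinly stretched Parafilm for an hour in darkness. Use cattle without recent parasite treatments or antibiotics, since residues harm ticks or their symbionts. Pair fed adults on fresh paper to absorb the clear fluid they release. Females have a broad genital slit, males a small crescent.

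Eggs usually follow in weeks, though females can delay for months, and hatch in roughly two to four weeks. At 14 to 32 days old, put five larvae in 100 µL of blood per 1.5 mL tube, overnight in a 35°C water bath. Wash three times with phosphate-buffered saline, dry on tissue and house singly. The best immersion time is uncertain, so check engorgement and survival in a few tubes first.

Then membrane feed each nymphal stage, usually three or four, two to three weeks after moulting. For the first, prick the film with a 23-gauge needle so they reach the blood.

If they refuse, rub the membrane with untreated dog or cattle hair and retry next week. Ask now whether the supplier could spare nymphs or feed stubborn larvae as a backup.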